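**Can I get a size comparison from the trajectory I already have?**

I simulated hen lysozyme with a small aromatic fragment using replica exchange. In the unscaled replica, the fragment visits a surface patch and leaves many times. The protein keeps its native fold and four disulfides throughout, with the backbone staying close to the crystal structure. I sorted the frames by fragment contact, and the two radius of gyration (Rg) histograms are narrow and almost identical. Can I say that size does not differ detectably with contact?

**Best answer**

The usual approach is to compare bound and unbound frames, and its flaw appears when the protein is disordered. Such a chain ranges between compact and extended shapes. A ligand may capture the compact ones, leaving a poorly sampled, expanded remainder that makes binding look like compaction. In that setting you need a matched simulation without ligand as your reference.

Your lysozyme, however, stays in one native fold throughout. There is no pool of extended conformations to be left behind in the unbound set, so your comparison is appropriate.

Continue with the unscaled replica. Count a frame as bound if any fragment heavy atom is within about 6 Å of a protein heavy atom. Find the mean Rg of each group, and estimate its error with time blocks long enough that the estimate levels off. Then calculate Rg(bound) − Rg(unbound), with uncertainty √(SE_bound² + SE_unbound²).

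If the difference lies within that uncertainty, report no detectable difference in mean size on contact. You do not need an extra simulation for that statement.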